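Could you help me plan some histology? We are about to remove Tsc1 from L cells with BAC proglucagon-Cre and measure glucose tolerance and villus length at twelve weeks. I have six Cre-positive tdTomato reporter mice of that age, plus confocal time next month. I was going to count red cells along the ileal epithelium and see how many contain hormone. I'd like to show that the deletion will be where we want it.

Make the lamina propria a main part of your count. After birth, this line also labels hormone-negative mesenchymal cells within villi, so an epithelial survey will flatter it. Deletion in those cells can apparently cause overgrowth, though whether Tsc1 loss does so needs testing.

1. Take proximal duodenum as well as ileum from your adults.
2. Stain for GLP-1, vimentin and α-smooth muscle actin. Neither mesenchymal marker catches every cell, and endocrine, neuronal or leukocyte markers won't identify them.
3. Image many villi as stacks, searching the cores for clusters of spindle cells and lacteal-like strands. Call cells stromal by location, shape and absent hormone, because some L cells contain vimentin.
4. For each animal and segment, report coverage (red GLP-1 cells / all GLP-1 cells), specificity (red GLP-1 cells / all red cells in both compartments) and the fraction of villi with red cores.
5. If cores are red, assay Tsc1 expression and recombination in separate epithelial and stromal preparations. Whole-gut PCR mixes the two.
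6. Trace again in knockouts, where the population may expand. If both compartments express Tsc1, reproduce your phenotype with an epithelium-restricted Cre before crediting L cells.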